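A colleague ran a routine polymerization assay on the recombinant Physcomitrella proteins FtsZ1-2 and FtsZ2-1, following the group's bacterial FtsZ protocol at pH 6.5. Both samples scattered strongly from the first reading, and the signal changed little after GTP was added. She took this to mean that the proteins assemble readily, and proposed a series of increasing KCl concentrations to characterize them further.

Strong scattering before GTP most likely comes from aggregates. Both moss isoforms lose solubility under acidic and neutral conditions, even though E. coli and Arabidopsis FtsZs perform well in conventional buffers. The proposed salt series would encourage further precipitation, and copying the stroma is no reliable remedy.

She should make fresh protein, lysing in 25–50 mM glycine pH 9.5, 50–150 mM KCl, 1 mM MgCl₂ and 5% glycerol, and stabilizing it with 0.5 mM GDP during tag removal. The decisive change is to run the reaction at pH 10, in 37.5 mM glycine, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. Every pH adjustment needs KOH, as sodium suppresses activity.

With 7.5 µM protein at 25 °C, 5 mM GTP should produce a delayed rise at 350 nm. She should resist shortening that delay with acid or potassium.

These conditions are workable but have not been shown to be optimal. Her own proof will be negatively stained samples that contain filaments when GTP is supplied and lack them when it is omitted.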